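Benchmarks inherit the quirks of whatever they were measured on. I've been reading about sequencing avian reovirus, where a culture-adapted control yields plenty of viral reads after resin cleanup, possibly because its titer is higher. Planning from it badly overestimates what field isolates will deliver.

Then there is marble burying, an anxiety test in mice. Ordinary animals bury plenty, but nursing mothers with their pups bury almost none, so a design based on the usual baseline cannot detect a calming drug. Each benchmark assumes the wrong starting level.

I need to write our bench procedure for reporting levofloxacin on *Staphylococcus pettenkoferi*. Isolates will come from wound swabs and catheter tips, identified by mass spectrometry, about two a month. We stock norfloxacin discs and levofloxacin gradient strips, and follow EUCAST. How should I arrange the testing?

The obvious choice, a 17 mm norfloxacin screen, assumes a starting level too, and will treat any species as an average staphylococcus. Mine corresponds to the field isolates or the mothers, although its baseline is high, at about 36 mm. That is probably why levofloxacin-resistant isolates can give 22–25 mm and pass. I would be reporting a failing drug as usable.

I'll have staff record the diameter. Passing zones below roughly 30 mm, an unvalidated working trigger, will leave levofloxacin pending until we measure its minimum inhibitory concentration. Above 1 mg/L means resistant. If we cannot test, we'll report "not determined".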